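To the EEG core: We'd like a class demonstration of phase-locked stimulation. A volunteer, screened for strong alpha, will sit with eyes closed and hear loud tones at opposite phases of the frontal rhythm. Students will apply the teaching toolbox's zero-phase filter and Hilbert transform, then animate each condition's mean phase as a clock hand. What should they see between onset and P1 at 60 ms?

Weak alpha is what most instructors fear, but your screening takes care of it. The catch is that each frame will contain information from later frames. Smoothing across time in both directions allows a big event to tug on values that precede it, and two traces tugged by the same event can merge.

For your students, the hands may start opposite and close to about 40°, mainly through a swing in the condition whose P1 meets the trough. The later tone response, carried backward by the filter, is probably responsible. The class could easily conclude that the stimulator doesn't work.

Tell them that this can happen with flawless onset timing and doesn't signal a miss. Have them add a second animation using the endpoint-corrected Hilbert transform, with each raw window ending at its own frame and a causal passband of 0.75 to 1.25 times the volunteer's alpha frequency. Those hands should stay around 170° apart. Ask them to grade the stimulator at onset, and to label the causal P1 frame as showing where the earlier rhythm was going.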